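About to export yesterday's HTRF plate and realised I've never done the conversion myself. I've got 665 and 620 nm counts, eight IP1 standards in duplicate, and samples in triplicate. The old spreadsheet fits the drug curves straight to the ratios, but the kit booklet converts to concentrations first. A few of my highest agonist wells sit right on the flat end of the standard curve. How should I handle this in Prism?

Convert to IP1 first, then fit the drug curves. The ratio is nonlinear in IP1, so fitting it directly can shift your EC50s and distort relative efficacies.

Calculate 10,000 × 665/620 for each well. In an XY table, enter the standards' log molar concentrations as X and duplicate ratios as Y, leaving out any zero standard. Below them, enter each sample ratio on its own row with X blank. Choose Interpolate a Standard Curve and the sigmoidal 4PL model where X is log concentration. The curve should fall as IP1 rises. Convert the interpolated values with 10^X, then put them in a new table as triplicates against log agonist concentration and fit a variable-slope curve. Check that standards and samples use the same basis, either before or after adding detection reagents.

The wells on the flat end can't be quantified reliably, because tiny ratio differences become huge concentration differences, and Prism leaves blanks for values beyond the plateau. Flag them as above range rather than extrapolating or assigning them the top standard's value. If the remaining points still define the agonist plateau, fit those and note the exclusions. Otherwise, treat Emax and EC50 as provisional and repeat with fewer cells or a shorter stimulation, aiming to keep the maximal response on the steep part of the standard curve.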